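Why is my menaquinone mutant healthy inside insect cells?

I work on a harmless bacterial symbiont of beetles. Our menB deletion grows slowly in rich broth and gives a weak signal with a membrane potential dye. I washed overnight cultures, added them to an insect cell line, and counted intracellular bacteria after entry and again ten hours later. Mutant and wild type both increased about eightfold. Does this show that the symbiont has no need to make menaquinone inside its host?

Best answer: It shows only that no defect appeared in ten hours with that inoculum. Rich broth can supply some quinone or precursor, and washing leaves the membrane pool intact. Since quinones cycle repeatedly, eight times the minimum needed inside cells would cover your three doublings. The same amount might be inadequate in broth, so your dye result doesn't prove the pool is gone.

Change the preculture. Check for a menaquinone requirement in defined medium, then find a dose that restricts yield while keeping the mutant alive. Prepare both strains with that dose and with a generous one. Add each to insect cells with and without menaquinone, titrating this supplement independently because rescue may take much more. Score entry separately, calculate log2(final count/count after entry), and extend the time course.

If just the depleted mutant stops and supplementation revives it, carryover probably hid the requirement. Without rescue, consider starvation injury, failed delivery, or a role for an intermediate. Sustained normal growth would support dispensability. This effect has been inferred from growth in very little published work, so let those controls test it in your symbiont.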